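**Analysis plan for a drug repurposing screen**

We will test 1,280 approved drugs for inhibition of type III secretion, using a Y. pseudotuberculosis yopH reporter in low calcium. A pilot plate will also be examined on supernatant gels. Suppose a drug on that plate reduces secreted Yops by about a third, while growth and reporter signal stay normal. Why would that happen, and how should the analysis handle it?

This reporter is known to miss secretion decreases of 30–50%. The cause is unsettled: it probably depends on feedback from secretion to transcription, which may need a block of about 70% or more, or may respond only to certain blocked steps. The pilot cannot distinguish these explanations.

Because reporter hits would give an incomplete list, we will measure supernatant YopM–β-lactamase activity for all 1,280 drugs. Decreases beyond replicate noise will count as hits, regardless of reporter signal, once toxicity and β-lactamase inhibition are excluded and gels confirm them.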